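Exon arrays detect altered splicing by comparing each gene segment's change with that of the whole gene. One pairing of algorithms overstates the whole-gene change, probably by favouring bright probes, so segments of rising genes wrongly appear to be left out.

Lipid analysts correct for cell number by dividing the messenger PIP2 by its precursor, PI. Depleting the enzymes that make PIP2 can reduce PI as well (nobody knows why), concealing PIP2's decline. Both methods trust a comparator that shifts.

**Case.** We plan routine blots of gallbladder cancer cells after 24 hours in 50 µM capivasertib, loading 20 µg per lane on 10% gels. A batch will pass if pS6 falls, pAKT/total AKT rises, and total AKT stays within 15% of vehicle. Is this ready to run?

This plan also relies on a comparator tied to the process under study, whose movement would be blamed on something else.

| Method | Comparator | Shift | False reading |
|---|---|---|---|
| Array | Whole gene | Exaggerated | Altered splicing |
| Lipids | PI | Down | PIP2 preserved |
| Blot | Total AKT | Down | Extra pAKT, or a faulty batch |

Revise it first, because this exposure can lower total AKT.

- Assess loading by actin or total protein, and quantify each band against that.
- Pass evenly loaded batches with reduced pS6, confirmed by pPRAS40 or pGSK3β.
- Drop the 15% rule, neither penalizing nor requiring AKT loss.
- Set limits and pAKT's direction, usually upward, from about three independent pilots.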